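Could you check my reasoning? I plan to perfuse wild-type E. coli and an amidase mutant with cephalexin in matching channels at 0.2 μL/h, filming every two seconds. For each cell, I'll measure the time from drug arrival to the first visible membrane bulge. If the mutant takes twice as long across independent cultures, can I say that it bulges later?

You have liquid passing over lightly anchored objects, and currents can shift such things before they are measured. On printed gene-delivery arrays, for instance, rinsing contaminates neighbouring spots, possibly by sweeping vector or cells across.

In bulge experiments, flow can pull a bulge off its cell, after which it stops growing and persists, probably inflating the time to rupture. For that to mislead you, separation has to fall within the interval being timed. Your clock stops when the bulge first appears. Some may well come off afterwards, but that can't change a time already recorded.

So yes, you could say that the mutant bulges later under these conditions. Use the same visibility threshold for both strains, compare the onset times across your cultures, and run the experiment as planned.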